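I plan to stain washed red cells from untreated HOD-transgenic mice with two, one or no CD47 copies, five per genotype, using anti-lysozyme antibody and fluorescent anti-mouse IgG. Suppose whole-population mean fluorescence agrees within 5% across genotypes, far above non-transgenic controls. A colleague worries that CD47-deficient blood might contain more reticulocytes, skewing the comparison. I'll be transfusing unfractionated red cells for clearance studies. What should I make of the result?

The detail that matters is that these donors are untreated. CD47-deficient red cells are cleared rapidly when transfused into wild-type recipients, but in their own CD47-deficient host, on the usual C57BL/6 background, they survive about normally. There is therefore little reason to expect a large reticulocyte response, and reticulocytes should make up only a few percent of the cells in each genotype.

Could a modest excess still skew the mean? As a rough calculation, suppose reticulocytes rose from 3% to 6% and carried twice as much HOD as mature cells. The population mean would rise by only about 3%. To conceal even a 20% antigen deficit on mature cells, you would need something like a quarter of the cells to be reticulocytes at that doubled brightness, and the two effects would have to cancel almost exactly. That is implausible in healthy, unmanipulated mice.

You will also be transfusing the same unfractionated population that you stained, so its mean, reticulocytes included, is the relevant measure of the antigen you deliver.

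Take the result at face value. The signal well above non-transgenic controls shows specific detection of HOD, and agreement within 5% shows that losing one or both CD47 copies does not appreciably change surface antigen levels or anti-lysozyme binding. You can proceed with the transfusions, treating the three donor genotypes as matched for HOD antigen when you interpret differences in clearance.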